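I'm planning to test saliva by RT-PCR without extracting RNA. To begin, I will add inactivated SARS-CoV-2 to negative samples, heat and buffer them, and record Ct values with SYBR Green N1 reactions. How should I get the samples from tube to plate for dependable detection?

Skip the usual mix before pipetting. In this preparation it raises Ct and turns some positives negative. Do all your mixing when the buffer goes in, wait at least five minutes, and take only supernatant. That prevents some misses but not all, so a negative cannot rule out infection.

Results differ between labs, so split several spiked salivas and compare freshly mixed with settled portions, replicated on one plate. Repeatably later or missing Ct values after mixing, even in a few salivas, mean you are affected. Make settled supernatant your standard input.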